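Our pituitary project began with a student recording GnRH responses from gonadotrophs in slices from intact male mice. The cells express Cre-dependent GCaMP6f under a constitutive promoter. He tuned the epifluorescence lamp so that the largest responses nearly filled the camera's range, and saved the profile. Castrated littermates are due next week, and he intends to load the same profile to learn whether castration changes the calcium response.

His profile leaves almost no room for brighter cells. A constitutive promoter does not guarantee equal baselines, because GCaMP6f also reports calcium between events, which hormones may change. Arcuate kisspeptin neurons can become several times brighter after gonadectomy with apparently similar amounts of indicator. Whether gonadotrophs do likewise is something he must test.

The priority is to apply his maximum GnRH dose to pilot slices from castrated and intact mice, starting at low light. If one intensity captures every peak and resolves the dimmer cells, he should keep it. Failing that, he should lock gain and exposure, then use the lamp to align the baseline histograms, beginning with nine-tenths of pixels below about 30% of the camera's limit. He should note measured power for each slice and verify unclipped peaks and similar bleaching.

Responses should be expressed as (F − F0)/F0, remembering that a raised resting value, F0, reduces the apparent amplitude. If baselines do differ, attributing that to expression requires a protein measurement, and attributing it to calcium requires calibrated ratiometric or lifetime imaging.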